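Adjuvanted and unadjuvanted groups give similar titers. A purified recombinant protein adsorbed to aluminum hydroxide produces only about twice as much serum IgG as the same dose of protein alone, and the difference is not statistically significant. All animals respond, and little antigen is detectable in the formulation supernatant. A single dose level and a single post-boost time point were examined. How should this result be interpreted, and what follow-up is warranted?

The likeliest explanation is that the dose and boost brought both groups near a plateau, masking the adjuvant effect. The result is inconclusive, since small groups easily miss a real twofold difference.

- First, retitrate the sera to exclude ELISA saturation, including IgG1, which alum favors in mice.
- Check the protein for endotoxin and aggregates, which can act as adjuvants, and repurify if needed.
- Repeat with the current dose, one tenth and one hundredth, with and without a fixed aluminum dose. Use eight to ten animals per group, bleeding before the boost and two and eight weeks afterward.
- If the buffer contains little salt, also test it with 140 mM NaCl, rechecking adsorption. Low salt can weaken aluminum hydroxide's effect despite nearly complete binding, though this may vary by antigen.

Dose sparing or an earlier or more durable response would establish a benefit. If none appears, test phosphate-treated gel to weaken overly tight binding, or another adjuvant.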